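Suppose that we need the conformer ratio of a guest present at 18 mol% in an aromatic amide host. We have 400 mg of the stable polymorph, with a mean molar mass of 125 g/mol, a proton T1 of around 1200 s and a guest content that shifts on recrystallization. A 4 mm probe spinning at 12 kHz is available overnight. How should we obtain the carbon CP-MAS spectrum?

The task combines heavy signal averaging with a long recovery between repetitions. Because signal-to-noise grows only as the square root of the number of repetitions, extra time is a poor cure for that combination. Here each scan costs 26 minutes, and a night yields about thirty. The guest's divided peaks would be so noisy that a fit could miss the lesser conformer entirely. We must shorten the recovery without dissolving the solid.

One might expect a dry paramagnetic powder to relax only the crystal surfaces. In fact, hard milling with copper(II) chloride can lower the bulk T1 of such an amide to about 1 s while preserving its polymorph. Spin diffusion probably carries the effect inward.

Record a powder diffraction pattern and keep half the material untreated. To the other 200 mg, add 3.5 mg of anhydrous CuCl2, or 1.6 mol%, and ball-mill dry for 30 minutes at 30 Hz. Repeat the diffraction. New peaks, shifted peaks or an amorphous halo call for gentler milling of a fresh portion.

Next, measure T1 by saturation recovery over 0.01–30 s, with a few much longer delays to reveal poorly doped material. Recycle at 1.3 times T1, which at 1 s allows 36,000 scans in 13 hours. Fit the guest peaks, and check the ratio independently on undoped material.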